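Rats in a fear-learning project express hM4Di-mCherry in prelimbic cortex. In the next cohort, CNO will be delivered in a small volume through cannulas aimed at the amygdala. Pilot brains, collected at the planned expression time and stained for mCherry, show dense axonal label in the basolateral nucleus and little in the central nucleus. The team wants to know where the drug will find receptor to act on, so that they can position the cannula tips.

The answer follows from what produces the image and what produces the drug effect.

Each mCherry tag is attached to a receptor. After background subtraction, regional staining therefore rises with the amount of transduced axon multiplied by the receptor carried per unit of axon. A faint region may contain few axons, or it may contain many axons with little receptor.

That ambiguity matters when a ligand is given systemically. The drug then reaches the cell bodies, and inhibiting them can reduce output even through branches with no detectable tag. In that setting, an unfused reporter is needed to map the outputs that might be affected.

These rats will receive CNO at the terminals. Its direct action requires drug and receptor to be in the same place. The infusion determines where the drug goes, and the fusion stain shows where the receptor is. The stain thus measures the quantity the team needs, and they can use it in the ordinary way.

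1. Image matched amygdala sections from each pilot rat with identical, nonsaturating settings, so that regions and animals can be compared.
2. Outline the nuclei from anatomical landmarks, subtract background, and measure the label in each.
3. Aim the cannulas at the part of the basolateral nucleus that is consistently well labeled.
4. Keep the infusion small, and include the usual vehicle and receptor-free controls.
5. After testing, confirm in each rat that the tips lay within receptor-positive tissue.

The team can report that receptor immunoreactivity was dense in the basolateral nucleus and sparse in the central nucleus, and that infusions were aimed at the dense field. A separate map made with a cell-filling reporter is unnecessary for this decision.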